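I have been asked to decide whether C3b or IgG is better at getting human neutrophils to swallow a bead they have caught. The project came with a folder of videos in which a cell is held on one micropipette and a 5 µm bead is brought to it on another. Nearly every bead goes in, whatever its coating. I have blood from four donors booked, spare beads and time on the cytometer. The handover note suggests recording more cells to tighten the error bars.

More videos would only sharpen the wrong number. A pipette-held neutrophil readily takes either coating, yet in suspension many bound C3b beads stay outside while most bound IgG beads go in. I need cells and beads to meet freely, and then I need the share of bound beads that is inside.

I will attach an Atto647 oligonucleotide covalently to the beads, coat them at matched opsonin densities and leave one batch unopsonized. FITC, which escapes the quencher, will track total association.

I will shake about ten beads per cell in serum-free medium at 37°C for 10–25 minutes. The coating needs titrating first, because at the uptake plateau I could get another false tie.

After stopping on ice, I will split each tube. One half gets buffer, and the other gets the complementary oligonucleotide carrying BlackBerry Quencher at 1 µM final, which darkens exposed beads. Both sit on ice for ten minutes before fixation.

On the cytometer I will collect cells and free beads together and gate them separately. Quenched over unquenched free-bead fluorescence gives r, which should be near zero. The background-subtracted mean Atto647 signal of all neutrophils gives Q with quencher and U without it. Assuming engulfment leaves brightness unchanged:

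Internalized fraction = (Q/U − r)/(1 − r).

That is what I will compare within each donor. Percent positive will not do, since one swallowed bead keeps a cell positive however many sit outside.

I should confirm bead location by confocal microscopy. As an independent check, I will settle cells for 30 minutes on coverslips with matched coatings and score adhesion and spreading separately, counting cells that never start.

The videos remain useful for mechanics. I suspect forced contact explains their tie, but that is unproven. To compare the assays fairly, I would have to match bead size, temperature, antibody source and cell isolation.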